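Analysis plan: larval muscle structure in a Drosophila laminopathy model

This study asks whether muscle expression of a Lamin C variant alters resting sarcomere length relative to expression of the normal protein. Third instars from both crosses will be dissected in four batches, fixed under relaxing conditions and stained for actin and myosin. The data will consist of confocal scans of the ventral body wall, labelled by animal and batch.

The natural first analysis is a t-test on all third instars. It will not be our primary test, because sarcomere length rises with body size within the instar, and unequal growth could pass for a structural defect.

The primary comparison will use VL3 fibres within a single length window. We will select larvae of similar size, standardise pinning and record the distance between each fibre's attachments. Animals carrying Tubby will be ineligible, as the marker shortens sarcomeres.

Because evidence from other laboratories is inconsistent, a pilot will estimate the size relationship in each genotype. The window, provisionally 400–500 µm, will then be locked where the groups overlap. Each larva will contribute one mean, and exclusions will be reported.

We will verify fibre-length balance, fit `sarcomere_length ~ genotype + fibre_length + batch`, and test for unequal slopes. Should the variant itself alter fibre length, matching could conceal its effect, so we will also present unmatched results and body mass.

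Crawling speed will be recorded. Longer sarcomeres in slower larvae will be treated as a possible consequence of reduced contraction.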